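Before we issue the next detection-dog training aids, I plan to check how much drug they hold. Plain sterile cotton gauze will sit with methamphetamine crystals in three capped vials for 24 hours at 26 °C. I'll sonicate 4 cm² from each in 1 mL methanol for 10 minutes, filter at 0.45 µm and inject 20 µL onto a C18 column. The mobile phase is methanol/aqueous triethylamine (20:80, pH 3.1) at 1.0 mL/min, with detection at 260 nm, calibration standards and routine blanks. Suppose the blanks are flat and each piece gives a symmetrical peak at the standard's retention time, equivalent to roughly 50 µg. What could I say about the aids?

Absorbance at 260 nm isn't specific to methamphetamine, and solvent blanks wouldn't reveal something extracted from the gauze. The drug is also a weak absorber, so a few micrograms or less of a strongly absorbing contaminant could matter. However, plain medical cotton is scoured, bleached cellulose with little aromatic material to give up. Its polar residues should run near the solvent front, while waxes absorb poorly and would be strongly retained in 20% methanol. An interferent would have to match the drug's retention closely enough to give one symmetrical peak. That is much less likely than methamphetamine on gauze stored with methamphetamine. An unexposed gauze extract would document this if it isn't already among your blanks.

The other question is how the extracted amount relates to what the aid holds and emits. Methamphetamine and its hydrochloride dissolve readily in methanol, so sonication should recover most of it, with any retention on cotton or filter making the result somewhat low. The crystals are normally the hydrochloride, which is barely volatile at 26 °C, so this loading probably reflects fine particles or contact transfer. A single grain a few tenths of a millimetre across could supply 50 µg, making the amount quite plausible without much vapour uptake.

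You can report that the sampled gauze holds roughly 50 µg of extractable methamphetamine per 4 cm², or about 12.5 µg/cm², after 24 hours under these conditions, expressed as salt or base to match your standard. Agreement across the three vials supports consistent preparation. This measures drug loading at the time of sampling, while odour output and working life would need their own measurements.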